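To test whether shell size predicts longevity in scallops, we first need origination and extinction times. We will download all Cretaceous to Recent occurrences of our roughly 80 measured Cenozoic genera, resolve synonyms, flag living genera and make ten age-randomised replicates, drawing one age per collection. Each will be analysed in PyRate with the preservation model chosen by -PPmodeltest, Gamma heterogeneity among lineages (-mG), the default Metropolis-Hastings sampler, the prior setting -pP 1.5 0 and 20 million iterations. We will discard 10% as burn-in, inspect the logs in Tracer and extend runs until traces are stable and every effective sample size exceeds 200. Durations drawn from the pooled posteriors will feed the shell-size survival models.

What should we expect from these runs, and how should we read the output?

Scallops have calcitic shells and a rich fossil record, so well-sampled genera should get origination and extinction times close to their oldest and youngest occurrences. Genera known from a few collections will probably have intervals spanning millions of years. Those times, along with the heterogeneity parameter, may mix slowly, but your rule for extending runs covers that. Replicates can also settle on different values because their fossil ages differ, so convergence is a property of each run, and a stepped pooled trace need not signal failure.

I see little to fear in the preservation settings. The model test addresses variation through time, -mG allows for unevenly preserved genera, and the zero in -pP 1.5 0 lets the prior's rate be estimated under the time-variable model. Truncating old genera at the start of the Cenozoic would have been a risk, but the Cretaceous download largely removes it.

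The output is more likely to mislead through how the genera were chosen. All reached the Cenozoic, so Cretaceous extinction should appear close to zero, with no end-Cretaceous spike. Those rate curves describe your sample and cannot stand for scallops generally. The individual durations should be much less affected, being anchored by their own occurrences, although Cretaceous genera are included only because they lasted long enough. Likewise, an extinction time of zero means that a genus is alive and its duration unfinished.

Run the analysis as planned. In the survival models, treat living genera as right-censored and let Cretaceous genera enter the risk set at the age they had reached by 66 million years ago. Each posterior draw then supplies one complete set of durations, and the shell-size effect combined across those fits will carry the dating and preservation uncertainty.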